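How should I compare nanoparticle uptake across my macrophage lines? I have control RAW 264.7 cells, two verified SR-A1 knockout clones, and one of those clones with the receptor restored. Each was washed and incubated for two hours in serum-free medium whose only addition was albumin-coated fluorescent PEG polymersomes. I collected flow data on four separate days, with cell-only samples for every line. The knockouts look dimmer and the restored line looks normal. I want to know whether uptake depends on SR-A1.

Compare each line directly with the control cells.

There is a known complication in similar experiments that use saturating fucoidan to block the receptor. In serum-free RAW 264.7 cells, it can increase entry of polymersomes that have no protein coat, so inhibition may be obscured unless its effect on bare particles is measured too. You removed the receptor genetically and added nothing but particles. That complication cannot arise, and you need no extra arms to correct for it.

1. Apply consistent gates for live single cells, and make sure the particle signal is on scale in every line.
2. Subtract each line's own cell-only median from its median with particles, since clones can differ in autofluorescence.
3. For each day, calculate relative uptake = corrected median of the test line / corrected median of the control line.
4. Analyze the log corrected medians with cell line as a factor and day as a block. Your replicates are the four days, however many events you collected.
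5. Compare each knockout with the control, and the restored line with its parent knockout. Adjust for these three comparisons, for example by Holm's method.
6. Report the back-transformed ratios with confidence intervals, and show the two clones separately.

Lower uptake in both knockouts, with recovery when the receptor returns, is good evidence that SR-A1 contributes to uptake of these coated particles. The restored line carries the most weight, because it makes a clonal quirk or an off-target edit an unlikely explanation.

You can express the loss as 100 × (1 − relative uptake) percent. Signal left in the knockouts reflects other entry routes or particles attached to the cell surface. If the statistics agree with what you see, your straightforward reading stands.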